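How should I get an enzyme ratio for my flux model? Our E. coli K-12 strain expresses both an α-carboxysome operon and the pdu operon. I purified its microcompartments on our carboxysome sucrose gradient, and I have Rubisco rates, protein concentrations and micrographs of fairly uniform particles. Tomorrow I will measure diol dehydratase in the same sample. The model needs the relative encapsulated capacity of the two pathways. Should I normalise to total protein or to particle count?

Split a fresh culture before lysis, run the standard carboxysome and Pdu purifications unchanged, and assay both enzymes in both preparations. Despite similar particle sizes, each procedure can recover its own enzyme with none detectable from the other compartment. Your gradient could therefore give the model a false zero for dehydratase, which no normalisation will repair. Before calculating a ratio, estimate each procedure's recovery from the lysate and discarded fractions. This selectivity is established only in Salmonella, so check it in your host by putting single-operon strains through both procedures.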